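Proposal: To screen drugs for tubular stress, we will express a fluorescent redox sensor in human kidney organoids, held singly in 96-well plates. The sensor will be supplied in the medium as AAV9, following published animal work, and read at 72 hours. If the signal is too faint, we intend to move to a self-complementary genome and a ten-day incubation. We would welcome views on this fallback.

Review: Both fallbacks alter what happens after delivery, while keeping a carrier chosen for its record in another setting. Such records transfer unreliably, and neither faster expression nor more time helps cells that the cargo never enters.

AAV9 performs poorly in human renal cultures and can leave organoids with no detectable fluorescence. You could rebuild the genome, wait a week longer, and wrongly decide that the sensor is too dim for screening.

Compare capsids first, and make AAV6 the default. On the limited evidence available, it lights almost the entire organoid within three days. Test it against AAV2 and AAV9 with one GFP cassette at 100,000 vector genomes per cell, including untransduced wells, and assess flow cytometry and LTL-stained sections at 72 hours. Then repeat with the sensor, choosing the lowest dose that covers the tubules without raising injury markers.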